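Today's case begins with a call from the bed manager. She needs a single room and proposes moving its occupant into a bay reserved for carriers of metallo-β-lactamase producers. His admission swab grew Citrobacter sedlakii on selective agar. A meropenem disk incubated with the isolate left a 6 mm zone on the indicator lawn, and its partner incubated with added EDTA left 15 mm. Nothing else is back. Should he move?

He should stay where he is, under precautions. If the label is wrong, that bay exposes him to organisms he does not carry.

These tests, the mCIM and eCIM, use hundreds of times the cell density of an MIC test. Even SED-1, this species' chromosomal serine enzyme, can then empty a disk. EDTA with meropenem may suppress the cells and imitate inhibition of a metallo-β-lactamase, or MBL. The evidence is slight, and nobody knows how often this happens.

First, report the zones as positive, with carbapenemase and class unconfirmed.

Second, order carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Suppose everything looks reassuring. Can you end precautions? You cannot, because producers of the MBL IMP-27 can look much the same. You need inhibitor tests or sequencing.

Third, and underline this one, repeat the mCIM with imipenem and imipenem-relebactam disks. A zone restored by relebactam supports a serine enzyme. Carry known serine and MBL controls throughout.

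Fourth, take growth away. Incubate a 10 µL loopful and a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, then plate the disks. That much EDTA probably inhibits the indicator itself, so set aside the usual 5 mm rule and ask which control your isolate resembles. These follow-up tests have no validated cutoffs.

Fifth, put EDTA and meropenem disks close together on a lawn of the isolate. A lack of synergy counts against an MBL.

Sixth, run the mCIM on twofold inoculum dilutions and measure MICs from 5 × 10^5 to 10^8 CFU/mL. Quickly fading inactivation suggests an inoculum effect, though true carbapenemases can show one too.

Seventh, sequence anything unresolved. Look for GES, IMI and missed IMP variants, and check read depth for amplification of the chromosomal gene. Then you can advise the bed manager.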